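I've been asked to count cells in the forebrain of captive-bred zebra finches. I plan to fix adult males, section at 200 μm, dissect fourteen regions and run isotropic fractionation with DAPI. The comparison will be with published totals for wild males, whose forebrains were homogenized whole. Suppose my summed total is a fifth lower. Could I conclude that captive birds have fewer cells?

One side of this comparison passes through far more manipulation than the other. When material is split into many bits, a little can go missing from each, and the combined deficit then looks like a property of the specimen.

My birds would be the heavily handled side, so any such error would favour the conclusion I'm considering. In mouse cortex, sectioning and microdissection leave sums about 25-30% under intact counts, with no washes and nothing visibly lost, probably through many small losses during cutting and transfer. I don't know the figure for finches, but anything similar could explain my entire difference. Close agreement between aliquots wouldn't help, as they would all come from the depleted suspension.

So I couldn't conclude it from the sums. I'll keep one hemisphere per bird unsectioned and homogenize its forebrain whole, using the same boundaries as on the sectioned side and in the published work. Those intact totals, expressed per hemisphere, are what I'll compare with the wild birds. For regional numbers, I'll multiply each count by that bird's ratio of intact total to regional sum, assuming symmetry and even losses. The mouse factor of about 1.4 can't substitute for measuring that ratio here.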